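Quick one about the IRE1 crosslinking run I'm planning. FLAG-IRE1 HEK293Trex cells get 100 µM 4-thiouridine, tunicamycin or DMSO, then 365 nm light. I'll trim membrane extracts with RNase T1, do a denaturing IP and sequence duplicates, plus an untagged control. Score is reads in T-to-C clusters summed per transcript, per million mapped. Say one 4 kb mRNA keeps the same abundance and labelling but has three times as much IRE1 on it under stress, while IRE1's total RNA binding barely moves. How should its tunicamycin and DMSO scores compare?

If this comparison came out wrong despite agreeing duplicates and a clean untagged control, the cause would have to affect the two treatments differently. Transcript length does not qualify. It can bias rankings between RNAs, but this mRNA is 4 kb in both samples, so length cancels in the ratio.

The denominator could mislead, because reads per million measure a share of the library. A threefold gain would vanish if everything else also tripled. Here total IRE1 binding barely moves, and matched denaturing IPs should carry similar background. Comparing the fraction of mapped reads in T-to-C clusters would check that.

The least visible step is the conversion of occupancy into recoverable crosslinked fragments. Activated IRE1 might contact different uridines, or sites that RNase T1 trims too short to map. To erase the increase, recovery per bound IRE1 would have to fall about threefold across the transcript. Nothing given suggests that, and summing clusters softens individual site effects. Low-dose crosslinking captures only a small fraction of contacts, so the signal should remain roughly proportional to occupancy.

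The tunicamycin score should therefore be about three times the DMSO score, a log2 change near 1.6, provided DMSO coverage is sufficient to call the clusters.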